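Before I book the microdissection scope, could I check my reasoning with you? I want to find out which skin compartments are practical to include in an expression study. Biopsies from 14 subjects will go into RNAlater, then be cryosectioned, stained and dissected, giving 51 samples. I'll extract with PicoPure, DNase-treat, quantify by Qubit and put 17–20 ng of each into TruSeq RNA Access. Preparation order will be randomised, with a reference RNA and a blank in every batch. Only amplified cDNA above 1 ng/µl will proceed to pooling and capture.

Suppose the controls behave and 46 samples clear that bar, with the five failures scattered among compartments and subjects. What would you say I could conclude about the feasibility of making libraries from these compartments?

The first quantity that could run out is RNA. At roughly 10 pg per cell, 17–20 ng represents about 2,000 cells, and perhaps several times that after losses. Epidermis and glands supply this more readily than sparsely cellular dermis, and RNAlater can make sectioning awkward. These affect the scope time required, but if all 51 samples provide the stated input, supply has been demonstrated. That input also suits a kit designed for roughly 10 ng of intact RNA or 20 ng upwards of degraded RNA.

The next question is whether the threshold could be cleared by something other than library. In roughly 15–30 µl, 1 ng/µl amounts to 15–30 ng. About 15 PCR cycles give a theoretical 30,000-fold amplification, or roughly 1,000-fold at modest efficiency, so converting just 1% of the input could yield around 200 ng. Adapter dimers or contamination would have to contribute tens of nanograms to create false passes, and that should show in the blanks. Clean blanks and successful reference RNA make this unlikely.

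Finally, the threshold is well below the roughly 200 ng per library normally put into capture. A sample that barely passes would supply about a tenth of that and could give fewer distinct molecules. The actual yields therefore matter for balancing pools and choosing sequencing depth, although they do not undo the evidence that library construction works.

The reasonable conclusion is that making amplified cDNA libraries is feasible from all the compartments tested, with 46 of 51, or about 90%, meeting the criterion. Scattered failures under randomised preparation suggest occasional handling losses and give no reason to drop a compartment, although small differences in success rate would be missed. Booking the scope is justified, with around 10–15% spare samples allowed for. Capture performance and library complexity will be established at the following stage.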